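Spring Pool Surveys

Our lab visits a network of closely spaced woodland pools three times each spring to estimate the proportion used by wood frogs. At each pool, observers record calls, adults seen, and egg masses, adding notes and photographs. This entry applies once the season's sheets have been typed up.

Estimate true and false detection rates separately for each sign, because accepting every record inflates occupancy.

1. Grade each observation, since one sign can supply both grades. Diagnostic photographs of eggs or adults are unambiguous, while doubtful ones are ambiguous.
2. Treat calls as ambiguous, because they carry from neighboring pools.
3. Give each sign and grade a detection probability p at occupied pools and f at empty ones, since reliability differs.
4. Fit with f = 0 for unambiguous records, because confirmed pools separate the rates.
5. Vary the priors if confirmations are few, as f may be poorly identified.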